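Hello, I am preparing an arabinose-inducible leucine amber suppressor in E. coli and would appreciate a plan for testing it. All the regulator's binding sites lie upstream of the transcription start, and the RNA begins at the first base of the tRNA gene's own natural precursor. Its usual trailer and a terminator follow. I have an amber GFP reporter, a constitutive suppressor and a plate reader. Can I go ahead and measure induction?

Yes, build it as drawn. Trouble arises when a transcribed operator adds foreign RNA to a suppressor's 5′ end, which can abolish activity and calls for a hammerhead ribozyme cutting just before the tRNA. Your regulatory sites are not transcribed, so RNase P will meet its ordinary substrate, and there is no reason to add a ribozyme.

Grow reporter cultures with and without arabinose, including the constitutive suppressor as a positive control. Divide fluorescence by optical density, subtract the value for reporter-free cells, and compare the induced and uninduced signals.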